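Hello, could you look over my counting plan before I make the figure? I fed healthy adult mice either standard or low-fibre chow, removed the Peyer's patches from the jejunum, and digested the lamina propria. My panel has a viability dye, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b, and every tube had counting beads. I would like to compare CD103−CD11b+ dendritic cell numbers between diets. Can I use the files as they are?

Yes, your panel is adequate. The situation that would make me ask for more staining is a colon preparation. There, roughly 30% of the usual CD103−CD11b+ gate is CD14+, comprising true dendritic cells and CD64-negative macrophages, and you need CD14 together with CD26 to tell them apart. Your cells came from the jejunum. Both CD14+ subsets are essentially absent from the healthy small intestine, so standard gating applies.

Here is the plan:

1. Select live, single, lineage-negative CD45+MHCII+ cells.
2. Remove Ly6C+ and CD64+ cells to exclude monocytes and macrophages.
3. Gate CD11c+CD24+ cells and take the CD103−CD11b+ quadrant, using the same boundaries for both diets.
4. Multiply the events in that quadrant by beads added divided by beads acquired, then scale for the share of the digest you stained.
5. Compare the groups with each mouse as one observation, using equivalent lengths of jejunum.

Label the axis as CD103−CD11b+ dendritic cells recovered. You do not need a correction factor or additional mice.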